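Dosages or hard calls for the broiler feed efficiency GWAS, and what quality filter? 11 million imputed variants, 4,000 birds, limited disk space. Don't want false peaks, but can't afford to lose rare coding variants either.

Use dosages, and keep variants with imputation R² of at least 0.8 and minor allele frequency of at least 0.5% for the main scan, which is 40 copies in 4,000 birds. Dosages retain the uncertainty, whereas hard calls tend to lose or miscall rare heterozygotes. If 0.8 leaves large gaps, particularly on the microchromosomes, relax it to 0.6 and flag those variants.

Annotate with VEP or SnpEff before filtering, and save all coding and splice variants in a separate, small file. Test those down to R² of about 0.4 and a minor allele count of 20. Combine rarer ones by gene in a burden test or SKAT-O, since they have little power individually. Check how many reference birds carry each hit, because estimated R² is unreliable with only a few copies.

For storage, use PLINK 2 PGEN, importing with dosage=DS after the VCF filename, since otherwise you get only hard calls. An 8-bit BGEN is the better choice if your association software prefers it. Expect up to a few tens of GB, against 11 GB for hard calls in BED format. Convert one chromosome at a time, saving the R² values and checking the output before deleting each VCF. If space is still too tight, hard calls lose little for common variants with R² above 0.9, so keep dosages just for the rest.

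False peaks in broilers are more likely to come from family structure and batches than from genotype format. Fit a mixed model in something like GEMMA or SAIGE, with sex, hatch and pen as appropriate, and build the relationship matrix from chip SNPs, leaving out the tested chromosome. Set the threshold from the effective number of tests, and inspect QQ plots separately for rare and common variants.

Check extreme feed records before you start, as a few faulty intakes in one family can create a convincing rare variant peak. Directly genotype any rare hit you plan to follow up.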